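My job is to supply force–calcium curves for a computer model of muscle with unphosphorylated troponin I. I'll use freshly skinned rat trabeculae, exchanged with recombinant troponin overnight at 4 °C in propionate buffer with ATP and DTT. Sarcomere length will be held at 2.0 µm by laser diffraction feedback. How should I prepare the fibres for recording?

Length drift is the obvious concern, but the feedback covers that. What bothers me is leaving a chemically live mixture for hours, since precursors become products whether or not I've started measuring. I remember that an amino metabolite from beetles converts to a hydroxy form during purification, so the chemist partly measures the workup.

My precursor is the incoming troponin I. Kinases remaining in the fibres probably act on it overnight, and I could begin near 0.9 mol phosphate per mol. The model would inherit too low a calcium sensitivity.

So I'll dephosphorylate after exchange, telling the modellers that other proteins lose phosphate too. I'll wash out ATP, switch to EGTA-free rigor buffer with 1 mM MnCl₂, and give 3,000 units/mL lambda phosphatase for an hour at room temperature. Then I'll do three ten-minute relaxing washes and start the curves directly.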